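In at least one bacterial system where a transcription regulator is fused to a deaminase to mark its binding sites, bulk editing at target promoters peaks at about 24 h and is lower after longer induction and passaging. Because edits are inherited, it is tempting to induce for longer and expect them to accumulate. Past the peak, that costs both time and signal.

**Where does this apply?**

It holds across several promoters in Pseudomonas aeruginosa lacking uracil-DNA glycosylase and expressing, from an inducible plasmid, the regulator LasR fused to the cytidine deaminase AIDΔ. The pattern is unproven for other regulators, hosts, culture conditions or deaminases, including the more active variant AID732. In those cases, allow for a decline without assuming the same timing.

**Why does editing fall?**

The cause is unproven. One possibility is that edits slow growth, so edited cells are outgrown. Another is that making the fusion is costly, so cells that make little or none of it, and carry fewer edits, take over. Harvesting at the peak helps either way.

**How should I induce and harvest?**

Harvest at the editing peak, which in this system is 24 h, after two 12 h rounds of culture. This gives higher editing frequencies at known promoters, but genome sequencing at 24 h still misses some known targets, even with AID732.

A workable recipe is to induce at an OD600 of 1.0 in LB with the plasmid's antibiotic, shake at 37 °C, and dilute fivefold into fresh medium with inducer every 12 h. For arabinose-controlled LasR, use 0.4% arabinose and 20 μM of the LasR signal molecule, 3OC12-HSL. This regime is not known to be better than others, and it does not prevent the decline.

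**How do I choose a time for my own system?**

Plan on 24 h by default, and check before going longer. Sanger-sequence bulk PCR products of two or three known targets from three independent induced cultures at 12, 24, 36 and 48 h, saving pellets each time. Choose detectably edited targets, since a known target can give no signal.

If editing keeps rising or levels off, use the earliest time that gives maximal editing, even if it is later than 24 h. If it falls by more than the scatter between replicates, genome-sequence the pellets from the peak.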